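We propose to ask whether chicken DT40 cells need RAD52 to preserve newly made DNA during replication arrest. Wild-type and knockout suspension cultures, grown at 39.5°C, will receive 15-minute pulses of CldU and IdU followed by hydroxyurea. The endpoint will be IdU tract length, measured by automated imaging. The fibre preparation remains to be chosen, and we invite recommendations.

Reviewer's response: The endpoint records where label is present, without counting how many labelled copies lie there. Any such yes-or-no measure misses a fall from two copies to one.

Resection of just one nascent strand at a reversed fork is exactly that fall, and it seems to occur in RAD52-inhibited human fibroblasts. Chicken knockouts may differ, but should they share this behaviour, untreated fibres would understate degradation and the project could wrongly dismiss a role for RAD52.

I recommend digesting permeabilised cells with S1 nuclease before spreading. Although best known for detecting gaps, it also removes the single strand that keeps a degraded tract looking intact. Start from the fibroblast conditions of 0.5% Triton X-100 for 5–10 minutes, then 20 U/mL S1 at pH 4.6 for 30 minutes at 37°C, adapting the washes to gentle pelleting. Process both genotypes with and without enzyme, and with and without 50 µM mirin during arrest. Hidden degradation should appear as extra shortening in the digested knockout that mirin prevents. To separate it from cutting at gaps, verify exposure of nascent DNA by non-denaturing IdU staining.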